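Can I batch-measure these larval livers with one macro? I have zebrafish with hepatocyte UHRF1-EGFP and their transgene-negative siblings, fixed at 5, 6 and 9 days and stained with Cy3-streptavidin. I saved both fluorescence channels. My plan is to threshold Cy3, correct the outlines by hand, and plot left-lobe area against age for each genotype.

That would overstate any shrinkage. UHRF1-overexpressing livers stop taking up streptavidin by about day 7 while siblings keep staining, and hand correction cannot recover an absent signal. Use EGFP for your transgenics and Cy3 for the siblings, after one check. Outline day 5 transgenics separately in each channel and compute exp(mean ln(EGFP area / Cy3 area)). Its confidence interval should hug one relative to your expected effect, without size-dependent bias. This only establishes early agreement, so verify a few day 9 outlines anatomically.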